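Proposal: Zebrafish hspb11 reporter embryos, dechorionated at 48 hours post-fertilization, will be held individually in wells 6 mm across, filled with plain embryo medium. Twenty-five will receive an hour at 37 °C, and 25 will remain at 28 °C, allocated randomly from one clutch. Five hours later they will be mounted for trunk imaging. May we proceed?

Review: Inherited differences in brightness would be the common worry, but random allocation within a clutch guards against that bias.

I paused instead over holding the animals in place during the stimulus, since arrangements made for the observer can suppress the behavior observed. Inducing a fluorescent label in Pseudomonas, for instance, can curb its spread inside host cells, though nobody knows why. Your reporter appears to sense warming through muscle activity, and embryos held still with tricaine during heating show no induction.

That failure needs something that stops the muscle working, and nothing here does. The medium is drug-free, and the wells are about twice an embryo's length, leaving ample room to twitch. Proceed as written, mount the embryos in a consistent orientation, and divide the heated group's mean fluorescence by the control mean.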